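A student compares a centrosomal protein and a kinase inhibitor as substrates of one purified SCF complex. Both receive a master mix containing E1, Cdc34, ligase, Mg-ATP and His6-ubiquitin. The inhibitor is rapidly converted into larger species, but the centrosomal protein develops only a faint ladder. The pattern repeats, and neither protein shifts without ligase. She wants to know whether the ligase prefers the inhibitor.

The ubiquitin in that master mix carries a His6 tag.

**1. Why does the inhibitor's success fail to validate the comparison?**

His6 on ubiquitin can strongly suppress modification of one substrate and spare another. The inhibitor shows that the enzymes work, but cannot reveal how its neighbor responds to the tag. Replicates simply reproduce any bias.

**2. What should she run next?**

She should give both proteins tagged and untagged ubiquitin in parallel time courses, at equal concentrations and with the same E2. Using substrate antibodies, she measures the unsaturated, unmodified band U and calculates 1 − U(t)/U(0). The initial ligase-dependent rates with untagged ubiquitin determine the ranking.

**3. How should she read the outcome?**

If only the centrosomal protein improves, her first comparison was biased. Similar gains in both suggest a general tag or stock defect. If neither gains, she should examine E2 choice, folding, binding and priming. Her faint ladder remains a positive result. Evidence for selective suppression is limited and its frequency is unknown, so only the retest settles her case.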